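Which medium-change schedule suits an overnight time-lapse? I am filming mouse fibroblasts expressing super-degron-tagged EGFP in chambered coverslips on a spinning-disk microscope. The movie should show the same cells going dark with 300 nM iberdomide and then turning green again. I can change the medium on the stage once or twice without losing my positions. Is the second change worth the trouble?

Your concentration matters more than the second change. Following 0.1–1 μM, expect fluorescence to rise 3 h after washout and drop again by 6 h, even if you wash again. Use about 10 nM for 6 h, which darkens cells almost as quickly with normal mouse cereblon, then rinse into drug-free medium. Roughly 70% of the signal should return within 3 h and remain at 24 h. Compare the 3, 6 and 24 h frames against an identically washed vehicle chamber. If brightness slips back, reduce the dose before adding washes.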